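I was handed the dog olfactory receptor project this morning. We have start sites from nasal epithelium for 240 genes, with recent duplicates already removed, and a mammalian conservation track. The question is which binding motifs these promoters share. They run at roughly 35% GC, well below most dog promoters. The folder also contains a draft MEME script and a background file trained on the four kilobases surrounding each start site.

That background alone could cost me real homeodomain sites, because short AT-rich words look ordinary against AT-rich DNA. I'll repeat the same search with a background from all dog promoters and pool both lists, since either run may miss something. Composition gets controlled afterwards. For each candidate, I'll test enrichment over dinucleotide-preserving shuffles, excess near the start site over the adjacent upstream window, and conservation above other promoter bases, correcting for the number of motifs. Those passing all three go first, and I'll plot positions before dropping any others.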